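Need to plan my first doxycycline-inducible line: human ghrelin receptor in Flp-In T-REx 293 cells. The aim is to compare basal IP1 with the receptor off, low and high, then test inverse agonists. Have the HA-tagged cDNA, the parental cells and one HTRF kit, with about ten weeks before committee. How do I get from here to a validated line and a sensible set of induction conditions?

I'd make a pooled line, since every correct integrant uses the same FRT site and cloning would cost you weeks.

1. In weeks 1 to 2, subclone into pcDNA5/FRT/TO and sequence. Get pOG44 and tetracycline-free serum, and test the cells for mycoplasma.
2. In week 3, transfect duplicate six-well cultures without Zeocin, using 2 µg DNA at 9:1 pOG44 to construct. Include a control without pOG44.
3. After 48 hours, split to below 25% confluence and select in 100 to 200 µg/ml hygromycin plus 10 to 15 µg/ml blasticidin. Pool and freeze colonies by week 6.
4. In week 7, confirm Zeocin sensitivity and titrate doxycycline from 0.01 to 100 ng/ml for 24 hours, plus zero. Measure basal IP1 alongside HA by surface ELISA or blot, and confirm a ghrelin response. Choose your low dose from the IP1 curve. A little of a strongly constitutive receptor can give much of the maximal signal, so low and high chosen by HA alone might signal similarly.
5. In weeks 8 to 10, run three independent experiments with no doxycycline, a dose giving about a third of maximal basal IP1 after subtracting parental, and the lowest dose that saturates expression. Add PF-5190457 or LEAP2 dilutions with the lithium and incubate for an hour at 37°C.

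Include parental cells with and without doxycycline as your background, because this receptor's constitutive activity can make even slight leak visible in IP1, with no detectable HA band. Save kit by first testing 5,000 to 20,000 cells per 384-plate well to keep IP1 within the standard curve, then running the doxycycline titration in duplicate at one density.

If you have no colonies by week 6, repeat the transfection and use a transient DNA titration for committee.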